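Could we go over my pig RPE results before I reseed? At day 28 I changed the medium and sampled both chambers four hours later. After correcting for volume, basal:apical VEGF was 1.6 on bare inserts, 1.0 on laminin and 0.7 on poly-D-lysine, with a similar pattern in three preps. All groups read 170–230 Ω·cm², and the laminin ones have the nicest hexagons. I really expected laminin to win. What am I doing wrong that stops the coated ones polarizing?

You may not be doing anything wrong, and I wouldn't reseed yet. My best bet is that the coated cultures are polarized, since a four-hour VEGF ratio can look flat or reversed in polarized cells and favor bare inserts. The reason is uncertain, but coatings may trap basal VEGF, and short collections may miss slow apical clearance. Similar TEER and good hexagons are encouraging, although they don't prove polarity.

Rank the coatings by BEST1 localization instead. Fix membranes from each group in 4% paraformaldehyde for 30 minutes, then immerse in 10% and 20% sucrose for 30 minutes each and 30% overnight at 4 °C. Cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×. Confocal z-sections will do if they resolve both surfaces through the pigment. Divide summed fluorescence by signal area for each side, then divide basolateral by apical. Values above one indicate correct polarity. Average across donors, and if the differences fall within donor variation, choose by TEER, morphology and culture success, which so far favors your laminin.

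Apical ezrin and Na/K-ATPase are useful cross-checks, as is PEDF with an assay that recognizes pig. Trust the staining more, since basal retention would also make PEDF look more apical.

If secretion itself matters, look at the absolute amounts you already have. Similar apical VEGF across groups with lower basal favors retention. Sample your remaining cultures at 4, 24 and 48 hours after a medium change, correcting for what you remove. Ratios that climb toward the bare value point to a delay. Alongside, set up cell-free bare, laminin and poly-D-lysine inserts in triplicate. Put RPE-conditioned medium or about 1 ng/mL VEGF on top, keep the fluid levels equal, and measure both chambers at 4 and 24 hours. Slow transfer with full recovery means hindered diffusion, while missing VEGF means binding. Incubate some of the same solution in a low-binding tube as your recovery reference. If the coating is responsible, try a half and a quarter of your laminin concentration, rinsing off the excess before seeding.

Collect for 24 to 48 hours from now on, but coating effects may persist, so don't let VEGF alone overrule the staining. Should the coated cells really prove less polarized by BEST1, give them another two weeks or simply use bare inserts, which already give you a good barrier.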